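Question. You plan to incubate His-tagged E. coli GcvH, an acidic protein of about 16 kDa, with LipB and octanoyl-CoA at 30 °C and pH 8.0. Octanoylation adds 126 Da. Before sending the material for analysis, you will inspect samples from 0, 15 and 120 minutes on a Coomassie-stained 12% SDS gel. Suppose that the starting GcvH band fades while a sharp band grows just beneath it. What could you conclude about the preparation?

Model answer. Any conclusion here involves translating a band's position into a mass, for a protein that is both small and acidic. Such proteins bind detergent poorly, and their size is an unreliable guide to how far they travel. A modification may therefore move a band by an amount, and in a direction, that its weight would never suggest.

Judged by size alone, a gain of under 1% should be invisible, and a faster band should be a fragment. We would blame a protease in the LipB stock and discard what is very likely a successful reaction.

Octanoylated GcvH in fact runs visibly below the apo protein on 12% SDS-PAGE. This has to be known about the protein, since it cannot be derived, and its cause is unproven. The supposed pattern is just what progressive octanoylation gives, so keep the preparation and read the lower band as product. To secure the assignment, quench aliquots directly in SDS loading buffer, to 1× final, and run them beside apo GcvH and a no-enzyme reaction, without relying on the ladder. Then confirm the endpoint by intact mass, which should show a gain of 126 Da, where clipping would give a loss.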